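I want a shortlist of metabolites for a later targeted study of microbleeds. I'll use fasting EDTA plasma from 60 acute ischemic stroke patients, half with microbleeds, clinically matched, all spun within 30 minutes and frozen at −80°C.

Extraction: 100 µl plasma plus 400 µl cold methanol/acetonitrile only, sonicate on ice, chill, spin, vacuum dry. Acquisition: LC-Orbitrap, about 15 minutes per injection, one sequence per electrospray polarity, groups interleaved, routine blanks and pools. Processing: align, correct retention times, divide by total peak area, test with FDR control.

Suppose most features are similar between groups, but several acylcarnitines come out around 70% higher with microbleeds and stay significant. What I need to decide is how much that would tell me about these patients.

I'll follow the acylcarnitines from the vein onward. Fasting limits meal effects, while prompt spinning and freezing limit blood-cell metabolism and hydrolysis. Four volumes of cold organic solvent recover them well. Some long-chain material may stay with the pellet or redissolve poorly, but I see no reason for that loss to differ much between groups.

Next comes the instrument. Sixty injections take 15 hours, perhaps 20 with pools and blanks, so retention and sensitivity could drift, and there are no internal standards to track this. But interleaving exposes both groups almost equally. To create a 70% difference, the response would have to rise and fall in step with group membership. Ordinary drift mainly adds scatter, which the pools will reveal, and might hide weaker hits.

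Finally, I divide by total area. Could a few dominant peaks distort that denominator? It would need to be about 40% lower in the microbleed group, which would lift most other features too. Since most are similar, I can dismiss that explanation.

I would therefore read this as a probably real, relative elevation of these plasma acylcarnitines in the patients with microbleeds, and a good reason to shortlist them. Because they share metabolism, they may represent one biological signal, and the result doesn't establish causation, a brain origin or predictive value. I would take them into the targeted study, confirming identities with authentic standards and measuring concentrations with labelled ones.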